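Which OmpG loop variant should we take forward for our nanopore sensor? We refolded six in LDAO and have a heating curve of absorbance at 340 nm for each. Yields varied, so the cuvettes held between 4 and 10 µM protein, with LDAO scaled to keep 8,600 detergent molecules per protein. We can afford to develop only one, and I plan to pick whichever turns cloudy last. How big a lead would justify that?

An aggregation midpoint depends on the absolute amounts of detergent and protein per volume, even when their ratio is constant. Your samples span 0.8% to 2% LDAO. The added detergent can protect more than the added protein harms, even with micelles in large excess, so your winner might simply be your best-yielding prep.

Measure that effect before judging any lead. With one variant, scan 5, 10 and 25 µM protein in 1% LDAO. Then scan 2.5, 5, 10 and 20 µM in 0.5%, 1%, 2% and 4%, respectively. You need both series because the first may fall while the second rises. Evidence for this pattern is narrow, so your curves must establish its size for OmpG.

Choose a low protein concentration where circular dichroism shows good folding, the transition finishes and the trends are linear. Rescan all six at that one composition and one heating rate, perhaps 5 µM, 1% and 1°C/min. Trust a lead that persists there and clearly exceeds the scatter between independent refoldings.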